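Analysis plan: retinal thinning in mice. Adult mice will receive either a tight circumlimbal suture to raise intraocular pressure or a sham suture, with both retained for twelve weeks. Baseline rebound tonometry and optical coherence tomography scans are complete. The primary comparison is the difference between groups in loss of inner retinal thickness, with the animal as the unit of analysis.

Sham eligibility will depend on weekly awake pressures taken at a fixed hour through week twelve. At least 80% must fall below 20 mmHg, a cutoff to be checked against baselines before surgery. Individual trends and exclusions will be reported.

Sham loops will be tied very loosely, standing visibly clear of the conjunctiva. Forceps clearance and normal postoperative pressure are insufficient, because in rats, including adults, flat loops can cause sustained hypertension within three to five weeks. Since this is unconfirmed in mice, a pilot lasting at least five weeks will check our fit.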